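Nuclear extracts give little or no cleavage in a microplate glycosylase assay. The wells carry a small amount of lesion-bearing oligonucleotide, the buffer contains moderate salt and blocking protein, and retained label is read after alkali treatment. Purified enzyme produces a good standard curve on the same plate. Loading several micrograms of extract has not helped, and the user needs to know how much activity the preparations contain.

Add nonspecific competitor DNA to every sample and standard before concluding that the extracts are inactive. Extract supplies DNA-binding proteins along with the glycosylase, and these probably bury the scarce substrate despite salt and blocker. Without competitor, expect little uracil excision at low loads and increasing inhibition beyond roughly 0.5 µg per well. Changing the load alone is therefore unlikely to help.

1. Begin with 1 µg/ml herring sperm DNA. This suits 100 mM NaCl and wells coated with 100 µl of 0.5 nM oligonucleotide.

2. If your conditions differ, vary the competitor at your top extract load. Keep the smallest concentration that gives full recovery of cleavage and does not affect the standards.

3. Check access to the substrate by following the extract incubation with excess purified glycosylase, then alkali. These wells should be cleaved as fully as wells that never received extract. Any deficit suggests continued masking.

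4. Fit the standards to y = A·exp(−Bx) + C, with y as retained signal and x as activity. Obtain sample activities from x = −ln[(y − C)/A]/B, excluding signals close to the plateau.

5. Assay several extract amounts and use the range in which activity scales with protein. With competitor, this can extend to several micrograms. If activity per microgram drops at higher loads, return to step 3. If it is constant but low, consider replacing U:A with U:G, which is processed about five times faster.

6. Verify that lesion-free substrate survives the incubation and, where UNG is the main enzyme, that uracil glycosylase inhibitor abolishes most cleavage.

The masking explanation is indirect, and the proteins involved are unidentified. The 0.5 µg figure also has a narrow basis and may be higher with more substrate or with DNA carried over in the extract. Let your own dilution series set the working range.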